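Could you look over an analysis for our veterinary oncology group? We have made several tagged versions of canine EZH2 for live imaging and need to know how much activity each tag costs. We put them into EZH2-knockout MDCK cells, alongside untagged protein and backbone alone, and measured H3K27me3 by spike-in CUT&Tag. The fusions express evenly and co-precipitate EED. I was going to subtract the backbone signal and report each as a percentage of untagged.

I would repeat the comparison with a catalytically dead canine EZH2 arm, checking residue numbering, expression and assembly. For every replicate, report 100 × (fusion − dead)/(untagged − dead).

Your backbone cells may be propped up by EZH1, which can rise after knockout and fall when EZH2 protein returns, active or otherwise. Your fusions would lack that support, so subtracting backbone would exaggerate each tag's cost.

I am extrapolating from correlative evidence in one human line. Blot EZH1 across the arms and keep backbone as a separate readout. If it equals dead, your original calculation stands.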